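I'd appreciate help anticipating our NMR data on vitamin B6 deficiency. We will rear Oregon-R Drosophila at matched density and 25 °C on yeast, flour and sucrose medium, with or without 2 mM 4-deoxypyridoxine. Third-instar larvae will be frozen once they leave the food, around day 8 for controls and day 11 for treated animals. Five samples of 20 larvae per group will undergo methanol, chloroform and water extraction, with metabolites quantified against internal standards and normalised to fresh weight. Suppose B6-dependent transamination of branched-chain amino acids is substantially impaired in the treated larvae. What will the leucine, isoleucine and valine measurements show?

The obvious expectation is that all three amino acids will rise. Their breakdown begins with the same aminotransferase, which needs pyridoxal phosphate. If that step is substantially impaired while diet and protein turnover keep supplying them, the free pools will grow. Their methyl signals near 0.9–1.05 ppm are readily measured in the polar extract.

Could treated larvae simply eat faster, so that food intake accounts for the difference? They would have to eat considerably more and still carry the surplus when sampled. Nothing suggests that 4-deoxypyridoxine stimulates feeding, and a three-day developmental delay fits poorer growth with unchanged or reduced intake better. You are also collecting both groups after they leave the food, when feeding has stopped and the gut is emptying. Free amino acids turn over quickly compared with the days spent feeding, so their levels at that point should mainly reflect how the larvae process them. Collecting at the same wandering stage makes the groups comparable despite their different ages, and normalising to fresh weight allows for differences in size.

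Feeding rate is therefore unlikely to explain or conceal the effect, and the straightforward prediction holds. Leucine, isoleucine and valine should all be higher per milligram in treated larvae, although not necessarily by the same factor, consistent with reduced B6-dependent transamination.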